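A chemist coupling a sulfur-bearing molecule to an ultrathin film on gold would expect more sulfur to mean more coupling. But pushing up the concentration also puts sulfur on the gold itself, probably by displacing the film. Chasing the largest signal selects a damaged coating.

A microscopist may similarly treat all of a voltage sensor's fluorescence as a report from the cell surface. Internal compartments also shine at one wavelength, probably owing to their acidity, and make cells seem too depolarized. Both workers have added a bystander's signal to their target's.

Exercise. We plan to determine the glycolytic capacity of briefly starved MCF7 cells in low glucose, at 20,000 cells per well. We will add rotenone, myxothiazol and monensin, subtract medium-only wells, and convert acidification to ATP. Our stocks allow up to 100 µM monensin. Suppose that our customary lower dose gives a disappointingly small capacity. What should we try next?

Solution. Raising the dose and keeping the highest reading would mean optimizing a sum, which rewards an increase in any of its parts. Acidification is our total sulfur, and we could mistake additional background for additional glycolysis. Medium-only wells miss whatever requires treated cells, much as sensor-free cells would miss the internal glow.

At 100 µM monensin, with respiration blocked, MCF7 cells lacking sugar still show around 15–18% of the capacity found with ample glucose, after all the usual corrections. Whether monensin itself produces this floor is untested.

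Titrate upward, but give each dose its own glutamine-only and pyruvate-only wells, with matched starvation and timing. Tabulate the glucose result G, each sugar-free result B, and B/G. Because we cannot separate the sources as a spectrum or image can, treat G − B as a sensitivity estimate. Accept that a dose reveals more capacity only if G and G − B both rise.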